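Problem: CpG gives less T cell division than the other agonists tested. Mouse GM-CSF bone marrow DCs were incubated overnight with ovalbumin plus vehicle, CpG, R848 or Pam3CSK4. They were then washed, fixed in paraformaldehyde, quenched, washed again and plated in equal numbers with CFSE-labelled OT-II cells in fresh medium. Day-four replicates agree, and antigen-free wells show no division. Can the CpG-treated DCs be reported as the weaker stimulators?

Answer: Yes, for these fixed preparations.

A low CpG response needs more investigation when living GM-CSF DCs share a well with the agonist and the T cells. TLR7 and TLR9 stimulation then induces nitric oxide and prostaglandin E2, which can arrest T cells despite good antigen presentation. That design calls for NO synthase and cyclooxygenase inhibitors, separately and together.

Here the DCs were fixed before they met the T cells. They cannot synthesise either mediator, and the washes removed what they had secreted overnight. Adding inhibitors to the co-culture would serve no purpose, so analyse the plate in the usual way.

1. Gate on live, single CD4 cells, and locate the undivided peak using the antigen-free wells.
2. Count the divided cells in each well.
3. Divide each agonist's count by the count for DCs given ovalbumin and vehicle.
4. Repeat with independent marrow preparations, keeping fixation identical.

Report the order as the stimulatory capacity of the DCs at the time of fixation. A claim about adjuvant strength in animals would require immunisations.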